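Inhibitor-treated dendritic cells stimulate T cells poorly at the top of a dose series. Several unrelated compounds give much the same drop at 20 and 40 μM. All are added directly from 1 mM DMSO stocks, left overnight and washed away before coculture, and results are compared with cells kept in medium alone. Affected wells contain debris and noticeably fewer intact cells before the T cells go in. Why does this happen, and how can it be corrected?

This is almost certainly DMSO toxicity. With 1 mM stocks, 20 and 40 μM mean 2% and 4% DMSO, enough to kill dendritic cells overnight and explain why unrelated compounds behave alike.

- Confirm it by treating cells overnight with 2% and 4% DMSO alone, then counting live cells and testing stimulation.
- Make 20 to 40 mM stocks where solubility allows, and match DMSO in every well, including controls, ideally at 0.1% and no more than about 0.2%.
- Recount after washing and plate equal numbers of viable cells, since percentage viability misses cells that have disintegrated.

If a compound will not dissolve at that strength, lower its top dose. Any killing that remains at low DMSO suggests compound toxicity, so interpret presentation only below those doses.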